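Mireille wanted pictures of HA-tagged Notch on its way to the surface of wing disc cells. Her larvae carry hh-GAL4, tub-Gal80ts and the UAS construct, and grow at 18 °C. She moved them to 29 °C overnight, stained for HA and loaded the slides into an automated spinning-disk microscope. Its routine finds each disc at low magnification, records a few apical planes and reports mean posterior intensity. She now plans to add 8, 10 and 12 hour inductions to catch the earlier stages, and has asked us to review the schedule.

Her earliest sample comes at eight hours, yet this driver and repressor can give detectable tagged Notch after two. By eight hours, old and new molecules will be mixed along the route. Her imaging routine could also hide the early signal, which appears in single, well-separated cells, in endoplasmic reticulum (ER) puncta around the nucleus. Apical planes can miss those puncta, and a compartment mean dilutes a few positive cells into background.

She should use those isolated cells for a pulse-chase.

1. Shift larvae from 18 °C to 29 °C for two hours. Fix one group immediately, and return the rest to 18 °C for one, two or four hours.
2. Set the microscope to tile the posterior compartment at high magnification through the full cell height. Inspect cells individually, judging background from the anterior compartment.
3. Shorten the pulse if labelled cells merge, and lengthen it if a thorough search finds none.
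4. Check the starting puncta with Calnexin, because they are easily mistaken for endosomes.
5. At one hour of chase, look for Golgi signal apical to the nucleus, using Golgin84. At two hours, look across the entire apical membrane, with endogenously tagged Notch for comparison. At four hours, look also for endosomes and nuclear signal, using Rab5, Rab7 and a DNA stain.
6. Confirm that the compartments are reached in that order. Any mutant should use the same insertion site as the wild type.

She should not expect the subapical honeycomb, which belongs to inductions of about 14 hours. The timings are qualitative, rest on few constructs and apply to a chase at 18 °C, so her first slides should serve as a calibration. The series can show the route and any gross block, but it cannot exclude modest differences in speed.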